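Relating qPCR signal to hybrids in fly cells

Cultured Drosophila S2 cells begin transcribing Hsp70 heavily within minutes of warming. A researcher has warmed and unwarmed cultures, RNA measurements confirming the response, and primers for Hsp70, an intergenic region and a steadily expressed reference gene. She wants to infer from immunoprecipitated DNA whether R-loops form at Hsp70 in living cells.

Let H be the fraction of gene copies carrying a hybrid, s the fraction of hybrids surviving extraction, and e the capture efficiency. S9.6 immunoprecipitation of purified DNA (DRIP) then yields roughly

signal = H × s × e + background.

A positive reference shows that capture works and that its own s is adequate. It says nothing about s at Hsp70. If newly induced hybrids are unstable, s approaches zero and the signal approaches background whatever H is. Improving the antibody cannot compensate.

The record must therefore be made before extraction. Express tagged RNase H1, which binds hybrids, and crosslink with formaldehyde while the cells are still warm. Shear the chromatin, precipitate the tag and quantify the DNA. For this assay, R-ChIP,

signal = H × c + background,

where c combines binding, crosslinking and recovery. Survival has dropped out. Transcription itself raises background, so require enrichment over warmed empty-vector cells as well as unwarmed cells and intergenic DNA.

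The readout is indirect, and active enzyme can lower H. Instability remains an inference, so test the advantage in flies by performing both assays.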